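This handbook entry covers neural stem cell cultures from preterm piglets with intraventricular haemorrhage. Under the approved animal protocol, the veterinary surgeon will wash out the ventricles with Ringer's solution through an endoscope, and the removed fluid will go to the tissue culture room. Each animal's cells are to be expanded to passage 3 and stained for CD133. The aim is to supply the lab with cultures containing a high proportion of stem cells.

1. Have the surgeon fill a separate labelled syringe with the initial bloody cerebrospinal fluid before running in any Ringer's solution. This step matters most. In human preterm infants with grade IV haemorrhage, that fluid yields about two thirds CD133-positive cells at passage 3, compared with about a quarter for washout fluid. The difference is not established in piglets, but an extra syringe is cheap.

2. Keep the washout out of this sample. Its volume makes it look like the better source, but adding it would probably reduce purity.

3. Centrifuge the initial sample at 370 × g for 10 minutes to recover its cells, and plate them on poly-L-ornithine/laminin in neural stem cell medium with EGF, FGF and LIF. These are starting conditions borrowed from human cultures.

4. Renew the medium at 24–48 hours to clear unattached blood cells, and passage at 12,000 cells/cm² so that animals are treated alike.

5. Stain at passage 3 with a CD133 antibody that recognises the pig protein, and use the culture from the initial syringe as that animal's main stock.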